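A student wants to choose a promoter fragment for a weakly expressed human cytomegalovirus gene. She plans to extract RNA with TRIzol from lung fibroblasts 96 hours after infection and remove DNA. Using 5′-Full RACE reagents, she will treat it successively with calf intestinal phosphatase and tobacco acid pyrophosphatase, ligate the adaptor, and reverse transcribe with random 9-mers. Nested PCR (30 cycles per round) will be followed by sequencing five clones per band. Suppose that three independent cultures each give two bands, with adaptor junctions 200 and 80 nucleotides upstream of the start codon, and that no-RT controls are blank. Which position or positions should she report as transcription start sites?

My first question is whether either junction could be a breakpoint, particularly the one at 80 nucleotides, which could come from cleavage of the longer RNA. Late infected cells will contain broken RNA, and two rounds of PCR can amplify very rare molecules. But ligation needs a 5′ phosphate. The phosphatase removes these from broken ends before the pyrophosphatase exposes them on capped ends, and later breaks mostly leave unligatable hydroxyls.

Could a few fragments escape? Yes, but random survivors would give different junctions in different cultures. To mislead her, a precise cleavage product would have to escape dephosphorylation in amounts rivalling the capped RNA in all three preparations. I think that unlikely. The no-RT blanks don't test this, but omitting the pyrophosphatase would be a cheap confirmation, as both bands should disappear.

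I also wonder about reverse transcriptase stalling, but a stalled cDNA would lack the adaptor and could not give these junctions.

I would report both positions, 200 and 80 nucleotides upstream of the start codon, as transcription start sites used at 96 hours, without ranking them by nested PCR band intensity. Her promoter fragment should include both sites and extend several hundred bases upstream of the more distant one.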